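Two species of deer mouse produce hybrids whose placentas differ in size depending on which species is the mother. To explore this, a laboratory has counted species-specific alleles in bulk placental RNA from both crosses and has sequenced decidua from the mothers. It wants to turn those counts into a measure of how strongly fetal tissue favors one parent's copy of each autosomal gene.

Begin with the sources of the reads. Let maternal cells supply a fraction f of a gene's transcripts. Let species A's allele have fetal share p when inherited maternally and q when inherited paternally. Its observed share is f + (1 − f)p with an A mother and (1 − f)q in the reverse cross. Their difference is

b = f + (1 − f)(p − q).

Without imprinting, p = q and b = f. Reciprocal crossing thus preserves the maternal cells' contribution.

If those cells provide a fraction c of all RNA, then f = c × s, where s is the gene's abundance in them relative to the whole sample. We cannot observe s, so we substitute r, its expression in matched decidua divided by that in placenta. Estimate c as the slope of b against r among biallelic genes, and subtract c × r from each score. A nonimprinted gene retains

b − c × r = c(s − r).

This remainder is the crucial term. For most genes s is close to r, so the genome looks corrected. However, the adhering cells come from the thin invasion boundary, which whole decidua dilutes. With illustrative values of c = 0.08, s = 11 and r = 1, a biallelic gene retains 0.80 without any decidual enrichment.

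Filters can therefore only shorten the list. Demand significant, replicated absolute scores of at least 0.4, reject r above 3 and blood-enriched new candidates, and recheck new maternal calls against 0.7 using the largest c. Compared with validated genes, an excess of maternal calls lacking nearby parent-specific methylation suggests this remainder, without disproving imprinting.

Next, localize the transcripts in situ. Maternal boundary expression leaves f unknown, whether or not trophoblast also expresses the gene. To recover p − q, make f zero by measuring cultured trophoblast or genotype-verified fetal cells. Until then, exclude these genes from imprinting analyses and report tissue-level maternal bias of undetermined origin. Since f cannot be negative, it never explains paternal bias.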